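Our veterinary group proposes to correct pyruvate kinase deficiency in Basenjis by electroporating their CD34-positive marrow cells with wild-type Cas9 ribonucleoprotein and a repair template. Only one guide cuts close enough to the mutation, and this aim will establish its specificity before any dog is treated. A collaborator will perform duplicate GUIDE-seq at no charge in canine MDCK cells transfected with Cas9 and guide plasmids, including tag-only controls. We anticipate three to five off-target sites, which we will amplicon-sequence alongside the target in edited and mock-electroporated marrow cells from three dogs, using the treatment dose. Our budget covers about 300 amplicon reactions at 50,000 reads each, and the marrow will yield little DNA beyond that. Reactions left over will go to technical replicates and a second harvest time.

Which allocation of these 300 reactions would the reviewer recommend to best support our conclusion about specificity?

The target and five off-target sites, tested in edited and mock cells from three dogs, require only 36 reactions. The proposal would therefore spend nearly nine tenths of its budget remeasuring six loci. That is sensible only if the MDCK list includes every site that matters in Basenji marrow, and nothing in the design tests this.

There are reasonable grounds for trusting much of that list. Plasmid expression lasts longer than a ribonucleoprotein pulse and should generally expose more cutting, while duplicates and tag-only controls help separate guide activity from spontaneous breaks. However, GUIDE-seq sees only breaks that capture its tag, and inefficient capture in MDCK would give a short, reassuring list in both duplicates. These kidney cells also differ from marrow progenitors in chromatin, and they do not come from a Basenji. A variant that creates a PAM or removes a mismatch could produce a site in the patients that the screen cannot see.

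Repeated measurement cannot recover such omissions. At 50,000 reads, sensitivity is likely to be limited by input genomes and sequencing error, and the matched mocks already estimate that error. Three dogs provide biological replication. A second harvest should reveal few new cuts, since the ribonucleoprotein decays within days. By contrast, nominating more sites by sequence similarity consumes no marrow, and each costs only six reactions to test. With no alternative guide and little DNA for a later attempt, I am fairly confident that breadth is the better purchase, even though most added sites will probably be negative.

I recommend 45 loci across the six samples at one harvest, using 270 reactions. These should comprise the target, every credible GUIDE-seq site and roughly 40 of the best computational candidates, whether or not GUIDE-seq detected them. The search should use Basenji sequence, allow for bulges and break ties in favour of sites in cancer-related or blood development genes. The remaining 30 reactions should be held for failed or borderline results. The conclusion can then state which independently nominated sites showed editing at the treatment dose, and at what detection limit.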